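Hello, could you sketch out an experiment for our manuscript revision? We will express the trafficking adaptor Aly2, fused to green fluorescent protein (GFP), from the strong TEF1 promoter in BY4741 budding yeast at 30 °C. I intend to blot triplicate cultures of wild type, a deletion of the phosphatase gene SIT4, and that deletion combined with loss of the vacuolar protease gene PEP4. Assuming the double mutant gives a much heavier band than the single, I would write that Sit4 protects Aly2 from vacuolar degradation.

Image individual cells before you write that sentence. Add a strain lacking only PEP4, stain all four with 15 μM CMAC to mark vacuoles, and see where the green signal lies.

In budding yeast without Sit4, deleting PEP4 strongly raises overexpressed Aly2-GFP, but the regained protein is cytoplasmic. Vacuoles accumulate no GFP whether Pep4 is present or absent. With Sit4 intact, the deletion adds little or nothing. Your heavier band would therefore be real without locating the degradation.

Once you have recorded the cytoplasmic signal, measure ALY2 mRNA and follow the protein after stopping translation with 0.1 mg/mL cycloheximide. Together these separate increased production from longer survival. Expect decay to slow in the double mutant but still continue.

Some vacuolar turnover could escape detection, so avoid declaring it impossible. To assert it, however, you would need visible vacuolar entry and Pep4-dependent release of free GFP near 27 kDa.

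Put the images beside the blot, leave the site open, and write, "Deleting PEP4 increases cytoplasmic Aly2-GFP in cells lacking Sit4."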